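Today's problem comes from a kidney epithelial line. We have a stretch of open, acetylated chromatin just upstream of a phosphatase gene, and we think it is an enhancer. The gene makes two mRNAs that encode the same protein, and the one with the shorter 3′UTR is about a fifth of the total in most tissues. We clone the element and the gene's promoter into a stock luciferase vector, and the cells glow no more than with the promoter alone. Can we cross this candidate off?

Most people would, but that stock vector ends in the SV40 late polyadenylation site, which already processes nearly every transcript. An enhancer that makes more mature mRNA by improving cleavage at a weak site has nothing to improve there. Our scarce short isoform suggests just such a site.

So build four native-promoter constructs. A and B use SV40, without and with the enhancer. C and D are the same pair with SV40 completely replaced by about 100 base pairs spanning the gene's proximal site. Transfect equimolar amounts and normalize. B/A estimates the transcriptional effect, and (D/B)/(C/A) estimates the processing effect. Report D/C too, because a drop in B alone inflates that ratio.

If you see a gain, confirm that read-through falls while mRNA stability and the start site stay unchanged. Then delete the genomic element and measure isoforms as well as total mRNA, with and without activating its transcription factors.

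The evidence for this mechanism is narrow, so we must test it. For now, write “no transcriptional enhancement detected, processing untested.”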